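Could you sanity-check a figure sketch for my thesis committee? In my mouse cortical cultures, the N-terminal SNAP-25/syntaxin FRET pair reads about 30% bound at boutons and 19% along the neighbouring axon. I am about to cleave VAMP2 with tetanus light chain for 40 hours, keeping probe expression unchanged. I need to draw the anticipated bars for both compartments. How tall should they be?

Your bouton reading arises from two pools: cis complexes that spread along the axon after fusion, and an extra pool confined to boutons. Prolonged silencing removes the first. A signal about the size of the second survives, because SNAP-25 and syntaxin can associate without VAMP2, probably helped by the active zone.

Draw the shaft bar near background and the bouton bar at roughly 30 − 19 = 11%. Two empty bars would wrongly assume that FRET requires a complete ternary complex. Label the heights as approximate until you measure them, and expect visible hotspots.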